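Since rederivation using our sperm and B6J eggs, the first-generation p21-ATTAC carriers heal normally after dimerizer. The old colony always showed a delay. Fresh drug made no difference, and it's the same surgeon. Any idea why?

My best bet is transgene dosage. If the old colony was homozygous, using B6J eggs made every carrier hemizygous. A single 2 mg/kg dose of AP20187 can delay closure in homozygotes yet leave hemizygotes healing normally, probably because one copy makes too little caspase fusion protein to kill the p21-high cells. This may not hold in every colony or regimen, so confirm it in yours.

Check the old breeding records first, since carrier pairs that never produced a negative pup suggest homozygosity. Then compare archived and new DNA by copy-number qPCR or ddPCR, as ordinary genotyping PCR would look the same either way. If the signal has halved, intercross the carriers and identify the quarter that are homozygous by the same assay. I'd set those pairs up now, as adults will take three to four months.

There are three other causes worth considering:

- The genetic background may have changed. If the old line was mixed or B6N, the cross could have altered healing or transgene expression. A SNP panel will tell you, and the fix is to breed back to the original strain.
- Rederivation replaces the microbiota, which can alter wound inflammation and p21 induction. Compare health reports and, if your vet agrees, try bedding or flora from the old room.
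- The transgene may be silenced. Suspect this if wounds induce endogenous p21 but almost no transgene RNA or GFP, and recover the line from another male if possible.

The quickest way to narrow it down is to give three or four carriers per group vehicle or dimerizer shortly before wounding, and count p21-positive and GFP-positive cells at about 24 hours. Score dermis and epidermis separately, since clearance may show only in the dermis. Stain old blocks alongside. Dermal cells that survive the drug point to dosage or silencing. Few p21-positive cells even with vehicle, or good clearance with normal healing, point to background or microbiota.

For the next healing study, compare homozygous, hemizygous and wild-type littermates with and without drug, matching the old cohorts for age and sex. Dose shortly before wounding and compare closure on days 1 to 3, since p21-positive cells appear within hours and seem to matter most early. If the delay returns only in homozygotes, maintain the line that way and note it on the frozen sperm record.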